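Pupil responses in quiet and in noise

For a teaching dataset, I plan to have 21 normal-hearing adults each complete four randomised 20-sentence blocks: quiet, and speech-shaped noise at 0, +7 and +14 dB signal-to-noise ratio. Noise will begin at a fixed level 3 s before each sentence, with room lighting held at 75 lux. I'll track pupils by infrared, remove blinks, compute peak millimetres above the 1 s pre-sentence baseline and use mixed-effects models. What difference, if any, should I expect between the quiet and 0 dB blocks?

I start with what drives the response. The pupil dilates as a listener works harder to recover a sentence. In quiet, normal-hearing adults need little effort. At 0 dB in speech-shaped noise they should still understand most of the material, but they have to work for it. That is well short of the difficulty at which people give up and dilation falls again.

I wonder whether the noise onset could contaminate the baseline. It will evoke its own dilation, and my baseline window falls two to three seconds later. Some residual response or anticipation could raise that baseline and trim the measured peak. To erase the contrast, though, this would have to cancel the whole additional response to the sentence. The onset response usually peaks within a second or two, and a predictable, repeated noise produces habituation, so I expect modest attenuation at most. At 75 lux, the pupil should also have ample room to dilate.

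Then I ask whether using millimetres could decide the result. People differ in pupil size and reactivity, so dividing by baseline or dynamic range would change how much each listener contributes. But everyone completes both conditions, and a fixed scaling factor for each person cannot change the sign of that person's difference. Dividing by each trial's baseline could matter if baselines differed greatly between blocks. Here I would expect differences of a few percent, against an evoked response that probably differs by tens of percent. Scaling should change the units and perhaps the precision, while preserving the direction.

So I expect a larger peak dilation at 0 dB than in quiet, by roughly 0.05 to 0.15 mm, and 21 listeners should give a good chance of detecting it. The +7 and +14 dB blocks will probably lie between them or close to quiet, and may not be distinguishable from each other.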